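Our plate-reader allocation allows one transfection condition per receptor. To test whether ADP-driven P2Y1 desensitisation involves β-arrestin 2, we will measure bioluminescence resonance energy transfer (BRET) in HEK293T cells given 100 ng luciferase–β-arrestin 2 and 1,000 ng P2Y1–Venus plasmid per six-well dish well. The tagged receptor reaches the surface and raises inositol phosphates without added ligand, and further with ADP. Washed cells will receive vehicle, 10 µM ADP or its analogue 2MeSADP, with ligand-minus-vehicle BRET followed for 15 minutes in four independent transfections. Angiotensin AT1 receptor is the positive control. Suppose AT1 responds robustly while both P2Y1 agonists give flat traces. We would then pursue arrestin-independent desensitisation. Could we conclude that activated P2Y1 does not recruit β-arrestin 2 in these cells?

A flat trace would exclude recruitment only if the receptor is functional, the assay can detect arrestin, and vehicle-treated cells provide an unrecruited baseline.

Surface delivery and the ADP-stimulated inositol phosphate response establish signalling function. AT1 would validate the donor construct and instrument, although not the geometry of the P2Y1 pair. The tenfold excess of acceptor plasmid favours detection, and fifteen minutes with two agonists should cover ordinary recruitment kinetics.

The baseline is the weak point, because the receptor already raises inositol phosphates without added ligand. HEK293T cells release adenine nucleotides during handling, and extracellular enzymes convert ATP to ADP. Washing removes these only temporarily and can provoke further release. Heavily expressed P2Y1 may therefore be continuously stimulated, or may be constitutively active. With receptor in excess, even a modest active fraction could engage much of the limited luciferase–arrestin pool before the reading starts. Added agonist would then produce little further BRET, and subtracting vehicle would erase the evidence of recruitment.

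The further rise in inositol phosphates does not exclude this, since spare receptors can still signal when the tagged arrestin is occupied. AT1 does not exclude it either, because its agonist is not expected to accumulate in the medium. Both P2Y1 agonists and all four transfections would share the problem.

Flat traces would thus show only that added agonist produces no further detectable recruitment, which does not justify pursuing arrestin-independent desensitisation. I recommend keeping the single transfection condition but splitting its cells to include pretreatment with a P2Y1 antagonist such as MRS2500, followed by washout and agonist challenge, using the 2MeSADP wells if space is limiting. Unsubtracted BRET should be compared throughout. A fall with antagonist and recovery with ADP would reveal masked recruitment, and that test should precede any change of direction.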